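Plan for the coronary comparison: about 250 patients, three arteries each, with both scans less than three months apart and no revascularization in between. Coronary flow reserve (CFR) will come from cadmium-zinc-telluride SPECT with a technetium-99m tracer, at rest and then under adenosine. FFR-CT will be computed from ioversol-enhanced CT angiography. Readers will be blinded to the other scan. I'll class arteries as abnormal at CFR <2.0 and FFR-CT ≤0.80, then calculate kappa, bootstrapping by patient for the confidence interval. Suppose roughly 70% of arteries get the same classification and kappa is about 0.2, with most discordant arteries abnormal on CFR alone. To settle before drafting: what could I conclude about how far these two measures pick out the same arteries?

The two measures would agree only weakly on which arteries are abnormal, and could not be used interchangeably. CFR would flag more arteries, many with preserved FFR-CT.

A kappa of 0.2 with 70% observed agreement implies about 62% agreement by chance alone. With roughly 750 arteries, the patient-level bootstrap interval should be narrow enough to exclude good agreement.

Could the CFR cutoff of 2.0 be creating the disagreement? It would have to be hiding a close match that another threshold would reveal. As a rough illustration, these results fit 8% of arteries abnormal on both, 23% on CFR alone, 7% on FFR-CT alone and 62% on neither. Lowering the cutoff would remove some CFR-only arteries, but could not recover the nearly half of FFR-CT-positive arteries already missed. Raising it would add to the CFR-only excess. Kappa and the balance of discordance could shift, but the measures would not become interchangeable, and 2.0 is a conventional threshold chosen in advance.

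The pattern also makes physiological sense. FFR-CT estimates pressure loss along the epicardial artery, whereas CFR also reflects diffuse disease, microvascular function and resting flow. Low CFR with preserved FFR-CT is compatible with any of these, or with measurement error, and does not show which test is right.

The draft can report weak per-artery agreement at standard thresholds, giving kappa, its interval and the two-by-two table, with discordance mainly due to isolated low CFR.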